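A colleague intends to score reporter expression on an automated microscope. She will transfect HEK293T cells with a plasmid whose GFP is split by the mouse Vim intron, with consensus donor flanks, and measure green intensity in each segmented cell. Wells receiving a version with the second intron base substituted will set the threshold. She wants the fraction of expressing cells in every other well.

Her threshold wells will contain fluorescent cells. This plasmid keeps making working GFP after any single change to the two donor bases, and using a camera doesn't alter that. The cutoff could therefore discard real positives.

Changing both bases gives an off state. For imaging base editing, she should choose a double mutant that one edit turns into a tolerated single mutant. Whether other introns or single-copy reporters are as permissive remains unsettled.

She should build the double mutant, confirm that it looks like marker-only wells, and set her threshold on it.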